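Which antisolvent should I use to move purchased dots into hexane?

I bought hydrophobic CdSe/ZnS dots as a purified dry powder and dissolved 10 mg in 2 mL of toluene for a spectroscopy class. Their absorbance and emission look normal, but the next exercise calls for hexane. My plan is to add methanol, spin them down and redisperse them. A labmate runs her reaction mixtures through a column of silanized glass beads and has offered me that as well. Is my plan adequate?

It would be a mistake to assume that your labmate's column will catch these dots just because they resemble hers. Bead capture works when an oily crude, typically in octadecene, stays separate from methanol and coats the packing. In that setting, dissolving the oil and precipitating the dots undermines retention, since the particles do not adhere without the film.

Your sample is purified powder in toluene, and toluene mixes completely with methanol. There is no oil phase to preserve, so ordinary precipitation is the right choice.

Add methanol gradually until the solution stays hazy, then centrifuge in a compatible tube. Look at the liquid under a UV lamp before pouring it off, and add more methanol and respin if much fluorescence remains. Drain the pellet, let the remaining solvent evaporate briefly in the hood, and take it up in hexane.

One round should be enough, and repeated methanol treatment can remove surface ligands. Compare emission at matched absorbance before and after to check that the dots are still bright enough for class.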